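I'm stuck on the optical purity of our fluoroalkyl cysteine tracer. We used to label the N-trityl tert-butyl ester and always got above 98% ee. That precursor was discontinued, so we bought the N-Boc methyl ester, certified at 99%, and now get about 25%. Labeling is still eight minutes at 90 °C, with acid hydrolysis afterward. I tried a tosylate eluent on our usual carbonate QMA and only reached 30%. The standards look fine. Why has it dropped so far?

The protecting group change is almost certainly responsible, through base-catalyzed racemization during labeling. N-trityl and the tert-butyl ester probably shield the alpha proton, while the N-Boc methyl ester leaves it exposed and more acidic, and cysteine derivatives are especially susceptible. Your tosylate test probably changed little because tosylate displaces carbonate from the QMA into the reactor, so the mixture was still basic.

I'd first find another source of the original trityl tert-butyl ester or have it custom made, since tuning the elution is unlikely to get this precursor back to 98%. It is worth requesting a quote now. An N-Boc tert-butyl ester would probably be only a partial fix.

While you wait, try converting the cartridge with about 10 mL of 0.5 M sodium tosylate, followed by 10 mL of water, though the gain in ee is uncertain. Elute with 10 to 20 µmol of tetrabutylammonium tosylate in aqueous acetonitrile. A bicarbonate wash will not do, as it can leave the eluate more basic than a plain water rinse. Measure activity before and after drying, since unbuffered fluoride can escape as HF. If recovery or conversion is poor, add back tetrabutylammonium bicarbonate about 1 µmol at a time, checking ee as you go.

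Next, try 70 to 80 °C and sample at two, five and eight minutes, stopping at the earliest useful conversion. With a sulfonate leaving group, tert-amyl alcohol containing a little acetonitrile is also worth trying because it moderates basicity. Cool and acidify promptly afterward.

The quickest check needs no activity. Dry a blank eluate from each cartridge form, heat each with precursor as usual, and analyze by chiral HPLC beside untreated precursor. That also tests the certificate, whose 99% may mean chemical purity rather than ee. If the precursor survives, take some through hydrolysis, or compare the labeled product's ee before and after that step. Acid is a much less likely culprit, but methyl esters need harsher treatment than tert-butyl esters, so use the mildest conditions that finish the cleavage and avoid switching to hydroxide.

Preparative chiral HPLC can cover the gap until the new precursor arrives, although at 25% ee only about 62% of your product is the desired enantiomer.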